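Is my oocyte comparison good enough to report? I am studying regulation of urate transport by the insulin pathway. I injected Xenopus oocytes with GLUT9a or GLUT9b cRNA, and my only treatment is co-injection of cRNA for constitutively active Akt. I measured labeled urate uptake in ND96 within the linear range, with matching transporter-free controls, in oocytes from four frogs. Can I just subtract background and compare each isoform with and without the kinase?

**Best answer:** Yes. ND96 becomes a concern when added insulin has to act through the oocyte's own receptor. Its 2 mM K⁺ can then hide much of the response, so treatment and uptake belong in K⁺-free medium. Your Akt is already active and bypasses that receptor, so keep your buffer and your data.

Subtract the matching background from each group, then calculate the ratio and the difference between uptake with and without Akt for each frog. Report both, and describe them as effects of active Akt in ND96.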